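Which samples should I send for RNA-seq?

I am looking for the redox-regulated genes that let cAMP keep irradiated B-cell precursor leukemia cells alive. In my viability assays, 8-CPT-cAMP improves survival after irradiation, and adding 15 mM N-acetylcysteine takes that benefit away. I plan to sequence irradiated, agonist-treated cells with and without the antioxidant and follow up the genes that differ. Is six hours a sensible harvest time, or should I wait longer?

Fix the comparison before choosing a time. N-acetylcysteine and 8-CPT-cAMP jointly drive these cells into apoptosis with no irradiation at all, apparently for reasons other than scavenging. Your gene list would mix that response with any redox effects, and your viability assays do not yet show that the protection involves oxidants. Neither an antioxidant-only library nor a background correction would solve this.

Run a pilot with vitamin C instead. Give 100 μM ascorbate for an hour, add 100 μM agonist, and irradiate 45 minutes afterward. Include neither drug, each drug and both, all with unirradiated twins. The decisive control is the twin receiving both, which should be about as healthy at 24 hours as those receiving one.

Check with CellROX Green, two hours after exposure, that ascorbate really lowers oxidants. Then divide each irradiated viability by its twin's and see whether the agonist still improves the ratio.

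If the improvement shrinks, confirm with another compatible scavenger and sequence the ascorbate design. If it persists, spend your libraries on agonist versus vehicle, because the redox premise is doubtful.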